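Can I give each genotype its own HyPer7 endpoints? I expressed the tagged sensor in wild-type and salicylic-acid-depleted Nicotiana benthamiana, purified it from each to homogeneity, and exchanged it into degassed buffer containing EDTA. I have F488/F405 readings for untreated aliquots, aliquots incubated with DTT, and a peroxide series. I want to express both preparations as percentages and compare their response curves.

Most people would start by taking each preparation's DTT reading as zero and its saturating peroxide reading as 100%, and here that is right.

That approach becomes risky in living leaves with altered redox balance, including salicylic-acid-depleted ones. There DTT can oxidise HyPer7, probably because the cells respond to reductive stress by making peroxide, and the supposed minimum ends up too high. Your measurements are on purified protein in buffer. No cells remain to mount that response, whichever plant made the sensor.

Go ahead as usual. Let the ratio settle in fresh DTT and use that value as Rmin. Take Rmax from the plateau of the peroxide series, using aliquots free of DTT. Keep pH, temperature and instrument settings the same, subtract buffer blanks, and calculate 100 × (R − Rmin)/(Rmax − Rmin) for each preparation. Then plot that value against peroxide concentration and compare the curves.

The result is a normalised response. If you want the true fraction of oxidised molecules, you also need complete endpoints and a correction for the change in brightness at 405 nm.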